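Dear student,

A yeast engineer naturally expects a promoter that is strong on ethanol to work whenever cells consume ethanol. ADH2, however, is feeble when minimal-medium cultures reach ethanol by running out of glucose, possibly because they can then make little protein. Performance measured after one history needn't carry over to another, which brings me to your plan.

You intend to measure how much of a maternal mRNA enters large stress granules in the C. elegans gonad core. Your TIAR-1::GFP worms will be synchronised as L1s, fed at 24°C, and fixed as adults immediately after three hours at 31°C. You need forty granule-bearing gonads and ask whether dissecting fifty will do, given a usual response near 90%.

That calculation borrows a success rate, and with it an assumption about how the animals lived beforehand. Earlier conditions leave states that outlast them. Your 90% is like the promoter's reputation: it belongs to a particular upbringing, here 20°C. With yours, expect fewer than five useful gonads.

Raising worms at 24°C all but removes large core granules, possibly through acclimation, even though oocyte granules and heat-shock reporters look reassuring. Change the rearing before you change the sample size. Keep the animals at 20°C from hatching until 18–20 hours past mid-L4, and don't count on a last-minute transfer. Should the GFP silence, stain for CGH-1. Fifty intact gonads should then be about enough, so add spares for dissection losses.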